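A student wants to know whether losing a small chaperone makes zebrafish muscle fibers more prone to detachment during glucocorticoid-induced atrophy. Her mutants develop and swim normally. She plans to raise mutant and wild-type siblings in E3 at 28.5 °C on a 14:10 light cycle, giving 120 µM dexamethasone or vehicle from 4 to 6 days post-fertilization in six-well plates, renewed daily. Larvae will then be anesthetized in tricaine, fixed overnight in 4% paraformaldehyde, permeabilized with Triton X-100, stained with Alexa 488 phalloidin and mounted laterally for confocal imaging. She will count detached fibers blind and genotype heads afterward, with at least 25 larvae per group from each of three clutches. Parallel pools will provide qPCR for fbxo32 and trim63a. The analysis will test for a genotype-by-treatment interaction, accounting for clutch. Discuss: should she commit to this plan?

Muscle fibers detach when the force they transmit exceeds the strength of their anchorage at the myosepta. A detachment count therefore depends both on how fragile the attachments are and on how hard the muscle has worked.

Several possible problems appear to be covered. Dexamethasone might fail to induce atrophy, but the dose is substantial, it is renewed daily, and fbxo32 and trim63a will show whether the atrophy program is engaged. Starting at four days avoids disturbing initial muscle formation, and any effect of dwindling yolk is shared with vehicle controls. Phalloidin penetrates older larvae less readily, but Triton permeabilization is normally adequate, and retracted fibers are conspicuous. Tricaine limits contraction artifacts during fixation, while raising siblings together and genotyping afterward guards against rearing differences.

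The remaining concern is mechanical load. Larvae in six-well plates of E3 swim in brief, undemanding bouts, and the mutants already tolerate that activity. Small chaperones often matter most when contraction unfolds structural proteins, so their loss may stay hidden until muscle is strained. Dexamethasone supplies a catabolic stress, but no mechanical one, and atrophying fibers may even pull less strongly. Weakened attachments could thus remain intact, leaving counts near zero in all four groups. The absent interaction would then be read as evidence that the chaperone is dispensable, although susceptibility had barely been tested. Successful qPCR would make that reading look more convincing without making it safer.

She should commit after one change: add a standardized mechanical challenge at six days, just before anesthesia, for half of each treatment group. Swimming in roughly 1% methylcellulose would serve, with the duration set in a short pilot so that larvae keep moving and vehicle-treated wild types remain largely intact. The unchallenged half preserves her original comparison. Spontaneous detachment remains possible, so failure of the original plan is not certain, but the risk of a false negative is substantial, and a null result under load would mean much more.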